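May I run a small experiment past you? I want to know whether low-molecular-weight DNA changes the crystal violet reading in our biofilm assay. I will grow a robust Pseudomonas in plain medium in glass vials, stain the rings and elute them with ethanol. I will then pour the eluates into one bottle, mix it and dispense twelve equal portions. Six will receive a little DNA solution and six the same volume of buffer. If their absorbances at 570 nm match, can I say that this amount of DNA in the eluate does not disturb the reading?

Yes, your planned comparison answers that question. Matching ethanol readings mislead when a treatment changes how much dye stays on the vessel. Robust Pseudomonas biofilms grown on glass with low-molecular-weight DNA do this, retaining more stain than controls while giving similar ethanol readings, and that comparison calls for a second elution with acetic acid.

Your DNA goes in after the liquid has left the vials and been pooled. It never meets a growing ring, so it can neither make the ring denser nor lodge in it and hold dye. Whatever stays on the glass is missing equally from all twelve portions, because they come from one bottle. They all start at the same dye concentration, and a difference between the sets would come from what you added.

Go ahead with ethanol alone. Dispense the portions, add DNA or buffer, mix and read at 570 nm against your usual blank. If the two sets agree, report that DNA at that concentration does not change the absorbance of the eluate.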